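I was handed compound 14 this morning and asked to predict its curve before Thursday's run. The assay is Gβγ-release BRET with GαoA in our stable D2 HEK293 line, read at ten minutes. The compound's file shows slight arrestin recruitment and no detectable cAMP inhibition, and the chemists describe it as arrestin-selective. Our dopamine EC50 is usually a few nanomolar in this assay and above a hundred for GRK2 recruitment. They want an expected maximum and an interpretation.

My instinct is to pencil in half of dopamine's response, but those dopamine potencies argue against it. A gap that wide means plenty of spare receptors at GαoA. The arrestin signal tells me compound 14 activates D2 a little, and a little should saturate this sensor. The flat cAMP curve doesn't rule that out. I'll predict 95-100%, with a smaller potency shift between assays than dopamine shows.

I need to dose up to 10 µM and let the top of the fit float. Other labs don't all see this ceiling, so I'll add aripiprazole as my weak agonist control. If it also reaches dopamine's height, I can't rank efficacy from these plateaus. I'd better book Gαi1 and arrestin plates for that, both read at ten minutes, with GRK2 levels held steady.

What about the selectivity label? I'll fit the operational model per pathway, sharing the system maximum and slope, and extract the transduction coefficient, log(τ/KA). Then I'll subtract dopamine's and test whether the remainders differ significantly between pathways. Any apparent bias needs checking against Gαi1 too.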